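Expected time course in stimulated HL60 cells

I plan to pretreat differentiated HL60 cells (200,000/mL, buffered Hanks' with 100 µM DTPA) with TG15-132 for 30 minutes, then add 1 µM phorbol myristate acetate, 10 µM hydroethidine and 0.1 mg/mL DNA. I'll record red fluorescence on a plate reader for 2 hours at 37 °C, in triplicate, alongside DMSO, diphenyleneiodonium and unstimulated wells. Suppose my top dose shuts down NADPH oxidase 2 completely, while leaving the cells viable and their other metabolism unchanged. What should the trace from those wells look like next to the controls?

Phorbol ester activates protein kinase C, which triggers assembly of NADPH oxidase 2 and release of superoxide. Superoxide converts hydroethidine to 2-hydroxyethidium, whose red fluorescence is enhanced by binding to the added DNA. Because the product accumulates, the slope of the trace follows the rate of probe oxidation.

Other oxidants can turn hydroethidine into ethidium, which a plate reader cannot cleanly distinguish from the superoxide product. Could that keep your treated wells rising? It would take a substantial oxidant source independent of the oxidase. In these cells, the stimulated peroxide and the peroxidase chemistry it feeds come almost entirely from the oxidase's superoxide, so complete inhibition removes that ethidium signal too. What remains is slow background oxidation from light, air and basal metabolism, which the unstimulated wells share.

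Your top-dose wells should therefore give a nearly flat trace with a slight upward drift, lying close to the unstimulated and diphenyleneiodonium traces for the whole two hours. Diphenyleneiodonium may sit marginally lower because it also inhibits other flavoenzymes. The stimulated DMSO wells should pull away within minutes and climb steeply, then bend towards a plateau as the burst fades or the probe is used up.

Compare slopes over the early, roughly linear part of the DMSO rise. After subtracting the unstimulated slope, the top dose should show essentially complete inhibition.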